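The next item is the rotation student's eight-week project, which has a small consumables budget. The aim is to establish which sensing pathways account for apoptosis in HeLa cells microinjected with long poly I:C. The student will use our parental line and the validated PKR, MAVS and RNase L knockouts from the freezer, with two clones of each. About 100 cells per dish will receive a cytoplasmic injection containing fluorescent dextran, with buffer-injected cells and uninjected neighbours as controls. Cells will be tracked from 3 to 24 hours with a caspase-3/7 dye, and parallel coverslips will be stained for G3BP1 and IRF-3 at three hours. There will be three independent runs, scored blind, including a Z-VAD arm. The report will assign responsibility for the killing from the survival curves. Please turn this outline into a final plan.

We have the obvious artefacts covered. Buffer injections reveal needle injury, dextran identifies the injected cells, two clones guard against clonal quirks, and Z-VAD tests caspase dependence. Starting at three hours could miss early deaths, but comparing the cells present with the number injected should expose that.

The harder question is what a rescued survival curve would mean. PKR and RNase L both suppress protein synthesis, which depletes short-lived survival proteins such as cFLIP and MCL-1. Either could therefore be necessary simply because it sensitises cells to a death signal from elsewhere. Long poly I:C has an obvious route to such a signal through TLR3, TRIF and caspase-8, which our panel omits. Can we dismiss it because we inject into the cytoplasm? Not safely, since RNA can leak from the needle or reach endosomes later. Healthy neighbours wouldn't exclude it either, because they haven't been sensitised. G3BP1 and IRF-3 staining show that sensing occurred, without identifying what triggered death.

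So we risk seeing clean rescue in the PKR knockouts and crediting PKR alone for killing that needs two inputs. We can't be sure that TLR3 contributes in our HeLa stock, but testing it is cheap, whereas making new knockouts would consume the rotation.

We'll keep the outline and add one comparison, injecting parental cells treated with either of two TRIF siRNAs or a non-targeting control, with matching buffer injections and knockdown confirmed by qPCR. Weeks one and two go to injection practice and knockdown, weeks three to six to the three runs and staining, and the remainder to blind scoring and writing, with runs as the replicates. The report will describe each pathway as required, contributing or individually dispensable, and if both TRIF depletion and a knockout largely prevent death, we'll read that as probable cooperation.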